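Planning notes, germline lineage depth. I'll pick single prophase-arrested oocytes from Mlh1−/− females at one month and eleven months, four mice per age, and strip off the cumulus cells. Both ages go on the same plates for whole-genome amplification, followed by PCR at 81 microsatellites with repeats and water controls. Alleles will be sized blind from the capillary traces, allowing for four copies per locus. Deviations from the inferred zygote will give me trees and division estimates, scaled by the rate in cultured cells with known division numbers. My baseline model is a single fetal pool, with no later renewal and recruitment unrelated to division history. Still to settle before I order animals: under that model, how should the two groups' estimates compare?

If you ended up with a false age effect despite clean controls, I would first suspect mutations acquired during arrest. Repeat PCRs would confirm them, and your dividing-cell calibration would convert them into divisions. Oocytes do repair DNA, and slippage during repair could persist without MLH1. However, adding even three apparent divisions over 300 days requires roughly 1% of a replication's mutation load every day. Repair normally recopies far less of the genome than that, so it would have to be strongly concentrated or error-prone at your repeats. That is possible, but I would expect a small contribution.

The other step that water controls cannot see is cumulus carryover, since those cells have divided more. One diploid cell would supply a third of the template, but producing a group difference would require frequent, age-biased carryover. Removing the zona and inspecting each oocyte makes that unlikely.

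Under your model, expect approximately equal division estimates at one and eleven months, compared mouse by mouse. Mitosis ended before birth, and unbiased recruitment shrinks the pool without shifting its depth distribution. A clear increase would challenge that baseline, though it would not by itself demonstrate renewal. Order spare animals for the older group, because Mlh1-null mice often develop tumours before eleven months.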